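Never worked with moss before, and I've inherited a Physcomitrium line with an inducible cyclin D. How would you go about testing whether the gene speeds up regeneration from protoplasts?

I'd split one protoplast preparation between inducer and solvent, then compare the time to first division. Treat the parental strain identically and compare the two strains under each treatment, including solvent. This reveals effects of the inducer itself, and of any leaky expression, which could speed up your uninduced control and hide a benefit.

1. Confirm which inducer the line needs and check the transcript by RT-qPCR in parental, uninduced and induced tissue. For an estradiol system, start with 0.1 and 1 µM.
2. Grow blended protonemata on cellophane over BCDAT agar at 25 °C. Harvest at five to seven days, since older tissue digests poorly.
3. Digest for 30 to 60 minutes in 1% Driselase with 8.5% mannitol. Filter, then wash twice in mannitol, spinning gently at about 100 to 200 g.
4. Plate equal numbers, roughly 20,000 per 9 cm dish, on cellophane over PRMB regeneration medium with inducer or solvent. Use three dishes per treatment.
5. Photograph marked fields daily for five days, scoring division and filament outgrowth in about 100 initially living cells per dish.
6. Move the cellophanes to mannitol-free BCDAT, maintaining the treatments, and measure colony number and area a week later.

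Repeat with at least three independent preparations, which are your true replicates. Cyclin D might simply produce more, smaller cells, so look for earlier outgrowth as well as earlier division. If expression rises too slowly, induce the tissue a day before digestion.

Practise once on wild type, using wide-bore tips, because rough handling easily bursts protoplasts.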